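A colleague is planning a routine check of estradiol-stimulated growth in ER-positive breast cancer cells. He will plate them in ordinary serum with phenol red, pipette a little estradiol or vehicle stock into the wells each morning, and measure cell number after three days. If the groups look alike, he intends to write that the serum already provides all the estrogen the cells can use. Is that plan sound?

That conclusion would not follow. His morning additions leave the old medium in place, and cells such as T47D and MCF-7 release something into it that boosts baseline growth and dampens the estradiol response. Re-dosing does not overcome this. Taking the medium away increases the response, even though the fresh medium contains the same serum. He should revise the morning routine to empty every well and refill it with fresh medium plus estradiol or vehicle, then express the day-three counts relative to vehicle wells that received the same changes.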